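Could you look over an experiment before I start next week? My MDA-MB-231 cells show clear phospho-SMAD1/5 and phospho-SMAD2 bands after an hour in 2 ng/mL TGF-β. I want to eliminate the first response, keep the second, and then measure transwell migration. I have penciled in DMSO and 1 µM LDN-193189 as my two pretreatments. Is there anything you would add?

I would add a third pretreatment, 1 µM LDN-193189 together with 0.125–0.25 µM SB-431542, and make it your main test. Your current dose can erase a BMP4 response, yet with TGF-β you should expect a dimmer band that is still there. One untested explanation is that inhibited ACVR1 keeps docking SMAD1/5 within reach of TGFBR1. Slightly restraining TGFBR1 removes that band at little cost to SMAD2.

Before the transwells, check that one hour is your peak. Then blot untreated cells beside cells given TGF-β with DMSO, each inhibitor separately, the mixtures, or 10 µM SB-431542, which suppresses both responses. Include BMP4 with and without LDN-193189.

For each normalized phosphoprotein, divide the inhibited signal above baseline by the uninhibited signal above baseline. Take forward the mixture with the least SB-431542 that eliminates the SMAD1/5 response and preserves almost all of the SMAD2 response.

Keep LDN-193189 alone in the migration assay too. Partial inhibition is enough to stop some behaviors, so rely on the blot to judge whether phosphorylation is gone.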